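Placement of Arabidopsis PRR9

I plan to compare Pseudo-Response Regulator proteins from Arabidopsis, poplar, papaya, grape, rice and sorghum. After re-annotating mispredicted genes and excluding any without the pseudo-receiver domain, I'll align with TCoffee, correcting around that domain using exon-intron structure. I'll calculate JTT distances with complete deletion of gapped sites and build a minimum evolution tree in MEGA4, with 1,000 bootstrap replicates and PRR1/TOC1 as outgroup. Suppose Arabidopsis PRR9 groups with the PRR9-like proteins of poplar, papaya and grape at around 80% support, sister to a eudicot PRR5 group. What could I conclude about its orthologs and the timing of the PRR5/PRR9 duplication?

You could conclude, with moderate confidence, that the poplar, papaya and grape PRR9-like genes are orthologs of Arabidopsis PRR9, and that the PRR5/PRR9 duplication occurred before these four species diverged. Any lineage-specific duplicates within the group, as might occur in poplar, would be co-orthologs.

The reason is that the sequences group by gene type across species. Had the duplication occurred within the Arabidopsis lineage, its PRR5 and PRR9 would be each other's closest relatives. Two sister groups spanning these eudicots instead imply that their common ancestor already carried both genes. Since grape branches earliest, the duplication predates its split from the other three. Bootstrap support of about 80% is reasonable evidence for the grouping, though it is not decisive.

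The older limit on the date depends on rice and sorghum. If their PRR5/9-like proteins fall outside a well-supported clade containing both eudicot groups, the duplication followed the monocot–eudicot split, and the grass genes are co-orthologous to both PRR5 and PRR9. That timing would be compatible with the ancient core eudicot genome triplication, although assigning it to that event would take synteny evidence.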